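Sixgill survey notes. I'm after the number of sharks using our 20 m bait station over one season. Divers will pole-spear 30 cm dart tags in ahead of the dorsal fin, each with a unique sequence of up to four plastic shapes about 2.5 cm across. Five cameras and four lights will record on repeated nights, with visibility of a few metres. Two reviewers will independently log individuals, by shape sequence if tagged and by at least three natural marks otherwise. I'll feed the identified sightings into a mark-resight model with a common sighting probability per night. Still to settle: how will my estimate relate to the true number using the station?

The obvious reading is that every shark has an identity, from either a tag or its own marks, so the resighting rate tells me how many I missed and the estimate should land near the true number.

That requires tagged and untagged sharks to be equally likely to be seen and identified each night. A 30 cm tag stands clear of the body in a known place, and one close pass can reveal its code. Three natural marks must be found on a dark animal perhaps 2–4 m long, in patchy light, with visibility about equal to its length. Some sharks will show the wrong flank, and some won't have three usable marks. A second reviewer can't recover what the footage doesn't show.

Using only identified sightings therefore drops untagged sharks disproportionately, while the model assumes they are detected as readily as tagged ones. For illustration, with 20 tagged and 80 untagged sharks, and the untagged identified half as often, I would estimate about 60 instead of 100. Tagging mostly regular visitors pushes the same way. Logging one shark's two flanks as two animals would push upwards, but I can't count on that to compensate.

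I should record unidentified passes as tagged, untagged or unknown, match natural marks by flank, and use a model that includes those counts and allows sighting probability to vary. As planned, my estimate will most likely be too low.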